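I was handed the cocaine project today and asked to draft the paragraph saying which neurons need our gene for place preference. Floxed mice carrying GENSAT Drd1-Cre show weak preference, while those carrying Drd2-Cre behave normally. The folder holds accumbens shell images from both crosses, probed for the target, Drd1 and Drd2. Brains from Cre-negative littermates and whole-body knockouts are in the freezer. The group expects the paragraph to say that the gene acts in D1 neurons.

If I write that now, I could credit D1 neurons with an effect that requires losing the gene in both populations. This Drd1-Cre line can strip a floxed gene's mRNA from most shell D2 neurons. Sparse adult co-expression of the markers does not reassure me, because a deletion made at any age stays. The evidence covers just one gene in one region, so I need to measure ours.

First, I need a new staining run. The existing images have no normal reference, since the supposedly spared cells are the ones in question. I will process both conditionals, the Cre-negative brains and the germline nulls together, co-labeling Drd1 and Drd2.

Second, I will look up where the probe starts and ends. If it extends beyond the deletion, a surviving truncated transcript could produce dots. RT-PCR across the deletion will tell me whether one exists.

Third, I will choose intensity and dot-count thresholds from the Cre-negative and null tissue, then have someone code the slides before I score. Accepting single dots could leave about a fifth of null cells positive, which I might otherwise mistake for spared neurons.

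Fourth, I will convert each cell type's positive fraction into retention, using (conditional − null) / (Cre-negative − null). For either driver, selectivity means roughly zero in its intended cells and roughly 100% in the others.

Fifth, I will let those values decide the paragraph. If both crosses are selective, the D1 interpretation is supported. If Drd1-Cre depletes both types, I will write that preference weakens after loss in both. Normal behavior in a confirmed D2 knockout would argue that D2 loss alone is insufficient, but combined loss could still be required. I would then propose deletion restricted to adult D1 neurons, validated the same way. I also would not present developmental recombination as established, because mRNA staining cannot distinguish it from indirect downregulation.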